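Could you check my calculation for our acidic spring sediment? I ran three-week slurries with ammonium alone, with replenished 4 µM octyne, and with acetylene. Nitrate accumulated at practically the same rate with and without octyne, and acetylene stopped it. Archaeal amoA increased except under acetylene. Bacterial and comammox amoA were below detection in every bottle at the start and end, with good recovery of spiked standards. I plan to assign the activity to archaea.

Go ahead with that assignment. Octyne-resistant activity overstates the archaeal share when ammonia-oxidizing bacteria keep working through the dose, as they can in sediment. Your assays found no such population before or after incubation, even in uninhibited bottles, so bacterial escape cannot reasonably explain the nitrate. Subtract the acetylene rate from both the octyne and control rates, then divide the corrected octyne rate by the corrected control rate. Report that share with its replicate uncertainty and your qPCR detection limits, and conclude that archaea account for essentially all the measured activity.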